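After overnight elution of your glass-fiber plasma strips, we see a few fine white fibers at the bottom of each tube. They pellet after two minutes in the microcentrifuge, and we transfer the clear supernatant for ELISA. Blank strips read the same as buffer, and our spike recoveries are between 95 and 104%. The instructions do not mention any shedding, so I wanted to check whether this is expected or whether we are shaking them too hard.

Yes, a few loose fibers are normal with glass fiber, especially from cut edges after an overnight soak, and they don't suggest that you are shaking too hard. Your blanks match buffer and your recoveries of 95 to 104% are excellent, so there is no sign of interference and I would keep your current method.

A few habits will keep the fibers out of the assay:

- Keep the two minute spin, using the same speed for every sample.
- Pipette from just below the surface and leave 10 to 20 µL behind, since the pellet is loose and easily disturbed. If you knock it, simply spin again.
- Transfer the supernatant before freezing any spare eluate, so that it is ready to use on thawing.
- Cut strips with a sharp, clean blade, as crushed edges shed more.

I would only reduce the shaking if the strips start to break apart or the supernatant stays cloudy after spinning. In that case, use gentle rocking or just enough orbital shaking to keep the liquid moving, and spin for five minutes at about 10,000 × g. A low protein binding spin filter is another option, after a recovery check, but you don't need one for what you describe.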